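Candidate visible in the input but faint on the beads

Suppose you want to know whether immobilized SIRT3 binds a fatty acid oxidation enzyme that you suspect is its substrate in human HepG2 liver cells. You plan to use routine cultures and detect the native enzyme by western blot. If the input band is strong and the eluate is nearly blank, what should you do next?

The usual first move is to retest with transfected prey, but success there wouldn't validate your HepG2 lysate. SIRT7 binds Osterix overexpressed in untreated HEK293T cells strongly, yet captures little endogenous Osterix from MC3T3-E1 cells until they are pretreated with the sirtuin inhibitor nicotinamide.

That benefit isn't established for SIRT3 or liver cells, so test it. Give living HepG2 cultures nicotinamide or vehicle, pull down from equal amounts of lysate, subtract tag-only signal and normalize to each input. If treatment raises the captured fraction, untreated lysate under-detects binding, and you should continue with pretreated cells.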